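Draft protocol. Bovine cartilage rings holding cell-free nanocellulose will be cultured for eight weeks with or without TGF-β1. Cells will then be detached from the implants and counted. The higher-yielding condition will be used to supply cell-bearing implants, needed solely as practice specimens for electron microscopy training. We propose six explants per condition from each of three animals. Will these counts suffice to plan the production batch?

Comments. Implant counts can rise with tissue deterioration, which misleads when they are taken to measure attraction. An eroding cartilage surface probably releases cells, letting controls outscore a protective treatment. Labs report mixed findings, so recruitment studies should check erosion alongside counts.

Here, however, the implants are only practice specimens. A cell freed by erosion serves as well as one attracted, so the count measures exactly what is wanted. Proceed as drafted.

1. Count cells from each implant at eight weeks.
2. Compare conditions within animals and choose the higher yield.
3. Size the batch from the fraction of implants carrying enough cells for practice.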